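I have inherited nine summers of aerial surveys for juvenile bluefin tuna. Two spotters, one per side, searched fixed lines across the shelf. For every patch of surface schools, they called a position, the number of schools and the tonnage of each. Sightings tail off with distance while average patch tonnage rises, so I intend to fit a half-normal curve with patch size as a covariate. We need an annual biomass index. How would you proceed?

Hold off on the curve. Your spotters may each claim part of a patch beneath the plane, yet call a similar distant patch once. That imitates size-biased detection, and your covariate cannot repair it. A spurious detection probability of 0.8 would add 25% to biomass.

1. Start with the deciding check: plot **summed schools and summed tonnage** in equal-width distance bands, pooled and by summer. Regrouping preserves both. Use individual school positions where available.
2. Bootstrap transects to see whether noise or a few enormous patches could conceal a decline.
3. Where totals are flat, treat the survey as a strip transect. Density is ΣB/(2wL), with ΣB the tonnage inside half-width w and L the distance searched. Confirm that narrower strips agree.
4. If totals drop, reduce w or fit detection to individual schools, with school tonnage as a covariate.
5. Before comparing summers, calibrate spotters and standardize sighting counts and tonnage per sighting to common weather conditions.

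Keep the index relative, because even detection across the strip need not be complete detection.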